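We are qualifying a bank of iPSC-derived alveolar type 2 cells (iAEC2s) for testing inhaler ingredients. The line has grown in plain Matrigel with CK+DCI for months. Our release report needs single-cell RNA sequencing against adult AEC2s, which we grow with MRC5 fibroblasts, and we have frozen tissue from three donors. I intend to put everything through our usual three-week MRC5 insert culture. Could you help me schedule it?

Keep the banked cells off MRC5. Adult AEC2s need that support in CK+DCI, but within a week it lowers SFTPC in iAEC2s and pushes some into a KRT17-positive transitional state. A good bank could fail because of your assay. iAEC2s also reach confluence about three times sooner, so count backward from one capture day.

At 21 days out, seed 5,000 sorted primary AEC2s and 50,000 MRC5 cells per 24-well insert in 100 µL of 1:1 Matrigel and medium. Leave them unpassaged.

At seven days out, plate iAEC2s alone in droplets at 400 cells/µL, plus inserts of 10,000 as a format control. Feed everything CK+DCI on alternate days.

At capture, add uncultured AEC2s from the same donors. Sort live cells, using EPCAM for cocultures and no SFTPC gate. Correlate samples across about 3,000 variable genes, and report that feeders and duration differed.

The fibroblast evidence is limited to one iPSC line, feeder line and medium, so first check growth, SFTPC and KRT17 over a week with and without MRC5.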